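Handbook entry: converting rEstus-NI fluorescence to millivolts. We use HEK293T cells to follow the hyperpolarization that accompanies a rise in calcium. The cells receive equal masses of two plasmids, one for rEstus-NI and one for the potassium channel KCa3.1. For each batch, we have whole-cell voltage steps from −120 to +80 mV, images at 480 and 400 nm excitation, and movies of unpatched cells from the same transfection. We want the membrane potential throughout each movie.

Use the ordinary patch-clamp calibration for these cells.

1. Read the plasmid record, because the identity of the channel matters. Mammalian Kir2.1 shrinks the response of ASAP-type sensors and moves their midpoint positive, even when it conducts nothing, so calibration then depends on channel expression. Our added channel is KCa3.1, which does not interfere with rEstus-NI. Keep both constructs and proceed.

2. Review the seal and series resistance of each recording. Any large potassium current can pull the membrane away from the command voltage, so correct for the remaining voltage error or reject poorly clamped cells.

3. Subtract background at both wavelengths and calculate the ratio R = F480/F400 over the membrane. The ratio largely removes differences in the amount of sensor per cell.

4. Average R over the settled part of each step. Earlier frames reflect membrane charging and sensor kinetics.

5. Fit each cell with R(V) = Rmax − A/(1 + exp(−(V − Vh)/k)), where Rmax is the upper plateau, A the amplitude, Vh the midpoint and k the slope factor. Then fit the accepted cells together. The pooled fit is the working curve, and the individual fits show its uncertainty.

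6. Process the movies in the same way, confirming that illumination, exposure and temperature match the calibration. A change in settings can alter the ratio at a constant voltage.

7. Convert each frame with V = Vh + k ln[(Rmax − R)/(A − Rmax + R)]. Flag values near or beyond either plateau, where the ratio says little about voltage.

8. Report the voltage traces with their calibration uncertainty. The calcium-evoked signal can be read as hyperpolarization in the usual way, with no need for a replacement channel or a modified sensor.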